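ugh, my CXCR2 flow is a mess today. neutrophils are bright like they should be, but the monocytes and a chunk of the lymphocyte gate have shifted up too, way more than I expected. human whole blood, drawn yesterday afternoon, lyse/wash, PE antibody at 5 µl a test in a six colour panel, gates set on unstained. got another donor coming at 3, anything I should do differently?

Stain the 3 o'clock blood fresh and gate on a PE fluorescence-minus-one (FMO) control, since unstained cells miss spread from your other five colours. Some of that shift is probably real, as monocytes, NK cells and some CD8 T cells express CXCR2.

1. Check gating and compensation first. If the FMO shifts too, the other colours are contributing. Run fresh single stains, especially for PE tandems, which leak into PE as they degrade.
2. Stain within an hour or two of the draw, keeping the blood at room temperature. Overnight storage alters CXCR2 and raises background. Exclude doublets and, if you have a channel free, dead cells.
3. Add Fc block for ten minutes before staining to cut monocyte background.
4. Try 1.25, 2.5 and 5 µl per 100 µl of blood. If the shift shrinks while neutrophils stay well separated, you were using too much.

Before the donor arrives, backgate today's positive lymphocytes. A distinct NK or CD8 subset suggests real expression, while a diagonal against another channel suggests compensation. If you have yesterday's blood left, run it alongside. Dim staining that persists on those subsets and monocytes in fresh, blocked, titrated blood is reasonable to call positive.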